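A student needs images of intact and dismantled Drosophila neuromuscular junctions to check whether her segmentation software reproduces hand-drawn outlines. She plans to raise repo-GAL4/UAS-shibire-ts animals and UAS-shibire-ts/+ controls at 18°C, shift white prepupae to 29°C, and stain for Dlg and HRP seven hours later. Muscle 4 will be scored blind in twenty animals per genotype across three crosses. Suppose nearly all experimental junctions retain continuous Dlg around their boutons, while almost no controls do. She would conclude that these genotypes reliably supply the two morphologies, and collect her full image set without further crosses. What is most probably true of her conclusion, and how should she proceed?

The animals develop at 18°C, where shibire should be largely permissive, and white prepupae give a tight starting stage. Seven hours at 29°C is a reasonable interval for postsynaptic Dlg to disperse in controls, and both genotypes experience the same heat. Blocking dynamin in all glia, though, could disturb the nervous system enough to stall metamorphosis generally. The junctions might then stay intact because the animal never advanced, without glia having any local role in dismantling.

Does that matter for what she does with the images? The software is being compared with hand outlines of the same pictures. An intact junction from a stalled animal serves that purpose, so the ambiguity would only threaten a mechanistic claim, which she is not making.

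At dissection, fragile pupae could be lost preferentially, but that would tend to remove the most dismantled specimens and shrink the contrast. Failed staining could mimic Dlg loss, yet it is unlikely to track genotype almost perfectly over three crosses, and HRP independently locates the terminals. Scoring one identified muscle blind limits selection by the observer, while twenty animals per genotype makes a few odd individuals an implausible explanation. Control terminals may retain presynaptic membrane after Dlg has dispersed, but that is an early stage of dismantling and gives her something to outline.

Her conclusion is very probably right as stated, since she has directly measured the reproducibility she needs. She should collect the full image set under the same conditions, without further crosses.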